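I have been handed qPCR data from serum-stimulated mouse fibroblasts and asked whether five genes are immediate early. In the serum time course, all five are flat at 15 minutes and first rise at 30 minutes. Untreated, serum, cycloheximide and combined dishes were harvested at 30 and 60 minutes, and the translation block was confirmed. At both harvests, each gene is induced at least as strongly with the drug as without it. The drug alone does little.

Could the drug-treated cells have fallen behind and then caught up? That would worry me if resistance had been seen only well after induction began, say at 2 h, when continued RNA accumulation can conceal an early need for new protein. But these dishes were harvested at 30 minutes, just as the genes came on, so there was essentially no time for recovery. The ordinary comparison holds. Inhibition, 1 − (combined − untreated)/(serum − untreated), is zero or negative at both harvests. I will report all five as immediate early without requesting more samples.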